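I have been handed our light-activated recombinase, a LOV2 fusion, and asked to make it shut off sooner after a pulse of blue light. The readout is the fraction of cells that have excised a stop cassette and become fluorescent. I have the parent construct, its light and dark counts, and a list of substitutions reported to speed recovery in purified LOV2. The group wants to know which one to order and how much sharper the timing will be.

My first thought is to order the fastest and reuse the parent's baseline. But recovery mutations often damage the switch, perhaps because the same residues help hold the dark fold together. I should expect more dark activity, and since excision is permanent, it will accumulate throughout growth.

So I will order several. Each gets grown beside the parent, lit and unlit, for equal times at one temperature. I will measure the conversion ceiling, then report the dark fraction separately from induction, (light − dark)/(ceiling − dark). Anything leaky or unresponsive goes before I touch kinetics.

Survivors get pulses every 10 and 60 seconds, with the light on for 10–50% of the time. A faster variant should trail the parent across long gaps and catch up across short ones, whereas a weakened enzyme should trail throughout.

I won't promise the published speedup, since tenfold in the isolated domain might be only twofold here. The evidence for all this is narrow and labs disagree, so my own side-by-side counts will have to settle it.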